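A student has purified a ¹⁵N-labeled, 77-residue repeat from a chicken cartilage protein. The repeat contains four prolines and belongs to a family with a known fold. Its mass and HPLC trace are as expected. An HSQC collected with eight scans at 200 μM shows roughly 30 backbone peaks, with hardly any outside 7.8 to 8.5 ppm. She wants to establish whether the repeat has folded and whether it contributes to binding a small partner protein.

Remeasure at about 20 μM with CHAPS added in increments to about 10 mM before concluding that the repeat is disordered. The reason follows from how peaks become visible.

A particle's rotational correlation time grows roughly with its mass, and so does the linewidth of an amide held rigidly inside it. An assembly of twenty folded repeats therefore has core lines about twenty times wider than a monomer's. Those peaks sink into the noise. Flexible segments move independently and stay sharp, as does any unfolded minority, and both resonate in the central band. A folded aggregate can thus mimic an unfolded chain. Mass spectrometry and reverse-phase HPLC ordinarily break up such assemblies and give no warning.

This predicts missing peaks. Prolines and the first residue contribute none, so she should have 77 − 4 − 1 = 72. Finding 30 suggests broadening, although overlap also contributes.

It also predicts that separating the molecules will restore the peaks. Dilution disfavors association, and a mild detergent can cover sticky surfaces, so she should try them together while fixing pH and temperature. Since S/N ∝ concentration × √scans, matching her original sensitivity requires 8 × (200/20)² = 800 scans, though sharper lines may reduce that need.

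At each increment, she should count dispersed and total peaks near the noise floor and settle on the mildest condition approaching 72. Many recovered outlying peaks indicate a probable fold, without proving native disulfides. A nearly complete, sharp cluster throughout directs her to disulfide pairing, cofactors and boundaries. The concentrations have little evidence behind them, so she should verify particle size by chromatography or scattering.

Finally, a detergent that covers sticky surfaces might cover a binding site. She should therefore add a slight excess of unlabeled repeat to ¹⁵N partner without CHAPS. A partner joining an aggregate tumbles slowly, so lost intensity matters as much as shifts. A nonbinding domain and affinity measurements on constructs with and without the repeat then test specificity.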